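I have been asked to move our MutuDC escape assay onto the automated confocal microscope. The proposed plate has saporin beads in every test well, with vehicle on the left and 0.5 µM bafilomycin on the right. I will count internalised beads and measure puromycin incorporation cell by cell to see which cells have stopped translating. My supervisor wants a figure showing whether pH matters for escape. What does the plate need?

A microscope changes nothing about what the drug does. In these cells, that bafilomycin dose lets pHrodo creep upward and saporin get out, while ammonium chloride wipes out measured escape. Two identical halves of a plate would not show that pH is irrelevant. Labs differ on this, so I need to see it in our own cultures.

I will divide the plate three ways, adding ammonium chloride. My first try will be the smallest dose that holds pHrodo level, and I must make sure the beads still release cargo and the puromycin readout still works there.

The pH wells matter most. Each treatment gets companion wells with 3 µm beads, labelled with 0.2 mM pHrodo and coated with 1 mg/mL ovalbumin. I will image single-bead cells live over the whole escape period at fixed settings. Can the camera see a small drop? Wells clamped with ionophores at neutral and roughly pH 6.5 will tell me, and if they overlap I will sort out the imaging first. Should bafilomycin wells climb above neutral by more than the replicate spread, acidification is continuing, though that would not show that it drives escape.

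I also need a row of beads with saporin running from 1 to 0 mg/mL, balanced to 1 mg/mL with BSA. A twofold cut might move my single-bead responders just a few points, and I want to know what I could overlook.

What if only ammonium chloride blocks? Mild acid might be the trigger, but swelling, rerouted traffic or poor release might explain it too.

So the pH traces will choose my caption. For escape at verified neutrality, I will write that acidification is dispensable within our sensitivity. For escape with a mild dip, I will write that strong acidification is unnecessary.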